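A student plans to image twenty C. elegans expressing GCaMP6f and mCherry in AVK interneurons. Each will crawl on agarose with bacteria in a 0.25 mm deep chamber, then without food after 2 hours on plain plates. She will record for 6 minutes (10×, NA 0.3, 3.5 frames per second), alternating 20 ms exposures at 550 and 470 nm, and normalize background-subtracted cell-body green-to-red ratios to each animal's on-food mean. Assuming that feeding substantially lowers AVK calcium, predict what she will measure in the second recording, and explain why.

The comparison depends on the ratio staying comparable across two hours, so consider bleaching first. Six minutes at 3.5 frames per second gives 1,260 exposures, or roughly 13 seconds of light per colour, double that if the rate refers to pairs. At ordinary 10× intensities, differential bleaching should be small beside a substantial calcium change.

Movement is faster than the channel switching. A worm crawling at roughly 0.2 mm per second moves 30 to 60 µm between exposures, so she must locate the cell body separately in each channel. Focus and posture will add noise, but the red reference and six-minute average should leave little systematic bias.

Timing also suits the question. GCaMP6f responds within about a second and keeps reporting sustained calcium, so the two-hour wait does not erase a difference maintained by feeding state. Dividing both recordings by the same on-food mean preserves that difference.

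She should measure a normalized ratio clearly above 1 in the second recording, probably fluctuating with locomotion. Removing food relieves the suppression of AVK, so calcium and GCaMP6f fluorescence rise while mCherry is insensitive to the change. The fold increase in ratio need not equal the fold increase in calcium.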